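## When controls lose their novelty preference

Keep this in mind when planning optogenetic stimulation in a spatial novelty test, especially when moving light from the sample phase to the delay and test. In the Y-maze, tethered male mice without opsin score at chance (50% of goal-arm time in the novel arm) with light through a 1 min delay and 2 min test. This holds for unilateral blue light in the ventral hippocampus (2.5–5 mW, 20 Hz, 5 s on/5 s off) in a repeat session. With the same light during the 5 min sample phase of a first session, controls show enough preference to reveal a deficit.

Borrowing the sample-phase control baseline can therefore overestimate your power. Controls at chance leave no deficit to detect, however many mice you add.

## Why the preference disappears

Light during the delay and test is probably responsible. Retesting is a less likely alternative, as reusing the novel arm may make it less new even weeks later. One possible explanation for an effect of light is that visible flashes distract the mice. Another is heating or some other direct effect on tissue.

## Pilot your light schedule

Run tethered, opsin-free mice side by side with the laser off or on under your intended schedule, giving both groups your planned maze history. Check first even with maze-naive mice, delay-only or test-only light, or other wavelengths or brain regions, where the loss may or may not carry over.

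- If both prefer the novel arm, the schedule is usable. Calculate power from the light-on group's margin above 50%.
- If both sit at chance, look to the assay, tether or retesting. This does not clear the light, so pilot again once preference returns.
- If only the light-on group loses preference, light is implicated. First try covering the connector and implant, then pilot again, since shielding should help only if visible light is the cause.

In the final data, test controls against chance for each schedule. If all groups sit at chance, report a failed assay, which shows neither impaired nor spared retrieval.

## Where the usual comparison holds

Novel-object recognition stays interpretable with the same light throughout the test, though it measures memory for objects rather than places. Whenever concurrent controls are well above chance under the same schedule and session history, the usual opsin-versus-control comparison stands.

## Keep or move the light

Commit to delay-and-test light only if pilot controls clearly prefer the novel arm under it. Otherwise, redesign, for example by copying the first-session, sample-phase protocol above, accepting that it probes encoding rather than retrieval.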